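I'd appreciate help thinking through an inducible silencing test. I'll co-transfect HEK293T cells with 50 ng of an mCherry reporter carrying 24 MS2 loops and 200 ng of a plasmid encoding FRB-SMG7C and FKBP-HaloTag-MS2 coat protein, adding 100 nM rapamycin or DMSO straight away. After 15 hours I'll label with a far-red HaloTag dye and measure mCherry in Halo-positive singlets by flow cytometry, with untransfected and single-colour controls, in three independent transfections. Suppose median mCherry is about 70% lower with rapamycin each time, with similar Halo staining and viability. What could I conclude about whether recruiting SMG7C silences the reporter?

Let's draw what changes between the wells. The coat protein can bind the MS2 loops in both, and SMG7C is expressed in both, so coating the RNA and overexpressing a decay factor are already in our baseline. Rapamycin adds the bridge between FKBP and FRB, bringing SMG7C onto the transcript.

But rapamycin also inhibits mTORC1, and 100 nM is ample for that. Could reduced translation explain the drop? We would need mCherry output to fall more than threefold, whereas rapamycin only partly inhibits translation in cells like these, typically by roughly 10 to 30%. We also have a useful comparator, since the Halo fusion is made from a co-transfected plasmid over the same 15 hours. A general shutdown that large should lower Halo staining too, and it doesn't. Gating on positive cells or stabilisation of FKBP by its ligand could hide a modest change, but is unlikely to hide one this big.

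Next we have the labelling and gating. The far-red dye goes on at the end in both arms, is well separated from mCherry, and has single-colour controls for spillover. Similar Halo staining and viability argue against our selecting different populations. And because rapamycin is present from the start, we have no pre-existing pool of stable mCherry to obscure the effect.

So we can reasonably conclude that rapamycin-induced recruitment of SMG7C silences the reporter, lowering protein output by about 70% relative to DMSO. A reporter without loops, or FRB without SMG7C, treated with and without rapamycin would measure any small contribution from the drug itself and tighten that figure. Accelerated mRNA decay is the likely mechanism given SMG7's function, but we would need RNA measurements to distinguish it from translational repression.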